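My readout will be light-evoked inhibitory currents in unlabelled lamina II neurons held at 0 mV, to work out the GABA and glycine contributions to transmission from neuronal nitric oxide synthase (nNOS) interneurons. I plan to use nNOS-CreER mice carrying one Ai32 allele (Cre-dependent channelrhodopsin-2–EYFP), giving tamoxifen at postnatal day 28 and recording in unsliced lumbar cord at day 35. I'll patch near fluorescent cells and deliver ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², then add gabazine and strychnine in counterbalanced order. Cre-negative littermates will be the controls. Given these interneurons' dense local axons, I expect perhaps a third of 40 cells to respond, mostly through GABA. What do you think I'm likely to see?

Holding at 0 mV should minimise glutamatergic currents and reveal outward inhibitory ones, provided your internal solution is low in chloride. Ten seconds between pulses should limit depression, and Cre-negative littermates carrying Ai32 cover light artefacts and leaky expression. Strychnine can also inhibit GABA-A receptors at micromolar concentrations, although counterbalancing should help expose that. Some nNOS neurons are excitatory and could recruit other inhibitory cells, so late, variable responses would be ambiguous.

All of that assumes the labelled cells fire. EYFP shows you where the fusion protein is, but visible fluorescence doesn't establish enough photocurrent to reach threshold, and the light you use to find it also activates and temporarily desensitises the channel. Tamoxifen both selects the cells and starts the expression clock. Recombination will probably be partial, leaving less than a week for a single allele to load the membranes and axons with channel.

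Your 1.3 mW/mm² is only around the half-activation level for channelrhodopsin-2, before any tissue losses. In unsliced five-week-old cord, blue light must cross scattering superficial tissue, including myelinated fibres, so lamina II will receive less. Channels also open more slowly in dim light, and 5 ms is short relative to these neurons' likely membrane time constants of tens of milliseconds. Their high input resistance helps, but dense axons cannot compensate if they stay below threshold.

I therefore expect far fewer than a third of your cells to respond, possibly none. Any responses may well be mainly GABAergic, but you could have too few to apportion, and your controls would not distinguish failed stimulation from absent connections.

Before committing to 40 cells, I would extend the interval after tamoxifen to three or four weeks, then make cell-attached recordings from a few fluorescent neurons at your working depth, raising the irradiance until each pulse reliably evokes a spike. Start the antagonist series only once it does.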